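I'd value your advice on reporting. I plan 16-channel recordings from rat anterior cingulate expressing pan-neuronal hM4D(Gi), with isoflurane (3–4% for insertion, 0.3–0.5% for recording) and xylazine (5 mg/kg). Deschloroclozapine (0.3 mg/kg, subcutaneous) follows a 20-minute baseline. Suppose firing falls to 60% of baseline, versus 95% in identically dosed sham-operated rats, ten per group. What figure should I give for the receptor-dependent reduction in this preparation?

I'll follow a cingulate neuron through the session. It is heavily suppressed during insertion, recovers as isoflurane falls, and remains under xylazine, which slowly wears off. After baseline, deschloroclozapine arrives over several minutes and activates hM4D(Gi), reducing excitability and transmitter release in this cell and its neighbours.

Could isoflurane create the fall? It enhances GABA-A inhibition, but at 0.3–0.5% the neuron should still be firing, with room to slow down. Sham neurons experience the same anaesthetic and drug and lose only 5%. Anaesthesia would need to suppress the expressing group by roughly another third, specifically after injection, which is implausible without the receptor's involvement. It may influence the size of the response, but that is part of the preparation being described.

I also wonder whether xylazine, acting through Gi-coupled alpha-2 receptors, has already engaged the neuron's inhibitory machinery. Some overlap is possible, but a fall to 60% shows that considerable capacity remains. With matched timing, the shams also account for the drift as xylazine clears. That leaves me needing only the small correction for the sham decline, and because these are proportional changes, I would divide: 0.60/0.95 is 0.63.

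I would report a receptor-dependent reduction of about 37% relative to identically dosed shams, under light isoflurane with xylazine. I would give the underlying 60% and 95% values, which differ by 35 percentage points of baseline, along with the time window and a confidence interval calculated across rats. The figure describes net firing in the recorded population under this anaesthesia.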